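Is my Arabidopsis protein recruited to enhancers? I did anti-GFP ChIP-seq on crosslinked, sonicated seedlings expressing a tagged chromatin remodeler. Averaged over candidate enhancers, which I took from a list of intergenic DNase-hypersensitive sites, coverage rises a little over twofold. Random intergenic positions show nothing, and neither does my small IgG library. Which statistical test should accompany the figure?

Your sites were chosen for DNase hypersensitivity, so they all have accessible chromatin. Such regions can yield extra DNA before any antibody is added, enough for a two- to threefold rise in input alone. Random positions lack that property, a small IgG library can miss it, and correcting mappability won't remove it. You need to test whether the ChIP rises more than the input does.

Get input from the same seedling material, prepared the same way and sequenced about as deeply. For both libraries, remove duplicates within replicates, pool them, and reduce each read to its midpoint. Give each enhancer a non-enhancer partner near the same gene, at a comparable distance from the transcription start site.

Next, total the reads per bin for enhancer ChIP (Ct), enhancer input (It), partner ChIP (Cc) and partner input (Ic), using broader bins if input is thin. Look at all four curves, then at Ct/It and Cc/Ic. Your effect size is R = (Ct/It)/(Cc/Ic), which needs no library scaling.

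Run Fisher's exact test on [[Ct, It], [Cc, Ic]] for every bin, and also compare the center against two flanks that together match its width. Permute the enhancer and partner labels, moving each site's ChIP and input together, until the share of bins below P = 0.01 settles. If that share is well above 1%, use a stricter cutoff. Check that a known target, if you have one, stays enriched.

With R around one, you have no detectable enrichment beyond input. With a higher R, first see whether input simply dips there. Then do the same anti-GFP ChIP on untagged seedlings and require the enrichment to vanish, or verify binding by an independent assay. ChIP can exceed input without the target being present, particularly at active promoters and heavily transcribed genes, and IgG doesn't reliably catch that.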